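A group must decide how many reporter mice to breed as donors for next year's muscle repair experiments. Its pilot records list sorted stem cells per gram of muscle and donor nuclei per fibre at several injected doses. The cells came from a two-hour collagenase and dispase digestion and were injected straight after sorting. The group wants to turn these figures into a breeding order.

Repeat the pilot with a shorter, protected isolation before ordering mice.

**Why might the present figures mislead?** Digestion activates p38 and JNK, lowering survival and engraftment even in uncultured cells. The group would probably overestimate the donors needed.

**What should change?** Include 10 µM SB202190 and 2.5 µM SP600125 from harvest through sorting, at one-tenth strength for harvest and washes. Digest for two 20-minute rounds, icing released cells between them.

**How is the order then calculated?** Multiply the number of grafts by the newly measured effective dose, and divide by the new yield per donor.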